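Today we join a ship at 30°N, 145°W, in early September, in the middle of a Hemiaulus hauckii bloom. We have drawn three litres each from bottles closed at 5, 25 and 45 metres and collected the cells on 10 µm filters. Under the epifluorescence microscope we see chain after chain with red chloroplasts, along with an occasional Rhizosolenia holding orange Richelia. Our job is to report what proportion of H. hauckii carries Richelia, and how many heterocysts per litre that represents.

Look for the symbionts in living cells gently crushed on glass, and use those filters to count the hosts. Richelia in this diatom can be as red as the chloroplasts, and against a membrane it disappears. A population that is almost fully occupied can therefore read as empty. The orange filaments in Rhizosolenia offer no reassurance, since they show up either way.

Bring in a gentle net tow and mount fresh material in seawater. Choose cells from many chains, count them, and press the coverslip until their contents separate. Make sure your optics pass red. You are looking for a shape, a trichome ending in a heterocyst. Call a cell negative only once its contents are dispersed, and set unreadable cells aside.

Positive hosts over scored hosts gives prevalence. Multiply that by mean heterocysts per positive host, then by hosts per litre from each bottle. State that you have assumed the same ratios at all three depths. Measure them again at the next station, because our knowledge comes from one region and populations may vary.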